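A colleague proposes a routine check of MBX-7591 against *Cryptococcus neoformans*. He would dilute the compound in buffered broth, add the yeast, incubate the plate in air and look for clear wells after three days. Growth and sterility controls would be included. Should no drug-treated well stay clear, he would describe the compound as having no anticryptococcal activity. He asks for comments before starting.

**Review:** The controls are sensible, but they could all pass while the conclusion was wrong. For reasons still unresolved, MBX-7591 suppresses *C. neoformans* in broth under host-like 5% CO2 while having little effect in air. Repeating the air plate would simply reproduce the miss.

The revision costs one more plate and access to a CO2 incubator. He should duplicate the twofold series and controls in RPMI 1640 with 165 mM MOPS, pH 7, without added fatty acids. One suspension should supply both plates at 1,000 cells/mL and 200 µL per well. Under gas-permeable covers, one goes into air and the other into 5% CO2, at 35°C for 72 hours.

He should report each plate's minimum inhibitory concentration, meaning the lowest with no visible growth relative to its own controls. Sparse control growth or a pH change requires a rerun with another isolate or pH-matched medium. Otherwise, a reproducible reduction of fourfold or more is a real effect. I would approve the plan once the second plate is added.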